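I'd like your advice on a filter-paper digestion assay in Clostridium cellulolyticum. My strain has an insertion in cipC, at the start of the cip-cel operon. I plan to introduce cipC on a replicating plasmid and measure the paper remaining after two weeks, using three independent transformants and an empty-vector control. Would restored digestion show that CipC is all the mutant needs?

Rescue data arise from every protein that comes back, including any you didn't supply. For one polar cipC insertion and one plasmid, downstream Cel48F returns too. In practice, all independent transformants can do this, and the empty-vector strain lacks both proteins, so neither control separates them.

Immunoblot Cel48F in your wild-type, mutant, empty-vector and complemented assay cultures, loading equally and including supernatants. If it returns, the rescue cannot show that CipC suffices. Before crediting cipC, get independent evidence, such as normal digestion by a strain whose equally polar allele preserves CipC function.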